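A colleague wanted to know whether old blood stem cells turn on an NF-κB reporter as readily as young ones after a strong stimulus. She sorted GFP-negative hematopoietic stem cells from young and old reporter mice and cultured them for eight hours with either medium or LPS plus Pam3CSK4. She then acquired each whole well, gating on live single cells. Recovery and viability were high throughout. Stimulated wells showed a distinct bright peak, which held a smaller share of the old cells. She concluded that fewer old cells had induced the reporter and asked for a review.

Her reading is sound, and she can analyze the percentages in the ordinary way.

A reporter percentage can mislead when it is used to compare basal signaling within a gate that activated cells may leave. In freshly harvested marrow, old stem cells with strong NF-κB activity may already have differentiated, while those with weak chronic activity may look negative. That comparison needs endogenous readouts and tests of inducibility and cell fate.

Here, the cells were chosen before stimulation, and all live cells were counted afterward. A responder that changed its surface markers would still be included, and the high recovery leaves little room for selective death. Her question also concerns an acute response that produces a clearly separated peak, so faint basal activity does not need to be detected.

She should finish as follows:

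1. Apply the same scatter, singlet and viability gates to every well.
2. Set the GFP boundary using the medium controls, checking that it suits the background fluorescence at both ages.
3. For each mouse, subtract the positive percentage in medium from the positive percentage after stimulation.
4. Average any replicate wells so that each animal contributes one value.
5. Plot those values by age and report the difference with a confidence interval. Welch's t test is suitable if the values are roughly normal.

If the interval supports a reduction, she can report that a smaller fraction of initially GFP-negative old stem cells induces the reporter within eight hours of this stimulus. She does not need replating or fate tracing to make that statement.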